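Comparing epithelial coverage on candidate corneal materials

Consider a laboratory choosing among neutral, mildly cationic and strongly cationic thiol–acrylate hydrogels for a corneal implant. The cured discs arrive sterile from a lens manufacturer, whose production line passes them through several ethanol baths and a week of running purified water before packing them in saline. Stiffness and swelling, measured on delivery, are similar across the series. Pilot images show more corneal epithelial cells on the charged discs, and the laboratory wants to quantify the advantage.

The important detail is that the ethanol baths and the week of running water came after curing. When gels are merely cast and rinsed, neutral formulations can support very few cells even if the prepolymers were pure. The probable cause is unbound polymer or solvent, whose effect strong charge offsets. Such gels call for several days of dialysis and a comparison with rinsed discs. The manufacturer has already extracted these discs thoroughly, so an ordinary adhesion assay is appropriate.

First, wash the discs three times in sterile PBS and equilibrate them in culture medium for one hour at 37°C. Use the same serum concentration and lot throughout, because adsorbed proteins influence attachment.

Second, seed all formulations at the same number of cells per unit area. Include tissue culture plastic to confirm that the cells are healthy, and repeat the experiment with at least three independent cultures.

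Third, count attached cells after a few hours. This separates differences in initial attachment from differences in later growth.

Fourth, stain for live cells on days 3 and 7 and image predetermined positions. Record live cells per mm², spread area and circularity, calculated as 4π × area/perimeter². Circularity near one indicates a round outline, which together with a small area suggests poor spreading.

Fifth, average the fields for each material within each culture. Divide the density on each charged material by that on the neutral one, and report these ratios with confidence intervals. Test the formulation effect at the chosen endpoint by ANOVA, treating culture as a block.

A consistent advantage can then be accepted as a property of the charged formulation under these culture conditions. The report should describe the manufacturer's processing and the medium, since other cells or serum-free conditions may give a different ranking.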